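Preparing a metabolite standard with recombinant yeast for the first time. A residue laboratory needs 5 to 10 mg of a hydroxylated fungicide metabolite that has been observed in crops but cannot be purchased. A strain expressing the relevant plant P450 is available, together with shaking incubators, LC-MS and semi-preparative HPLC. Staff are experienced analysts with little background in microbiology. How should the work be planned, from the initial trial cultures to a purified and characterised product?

First confirm that the yeast makes the right isomer by comparing retention time and MS/MS with a treated crop extract. Have a microbiologist demonstrate sterile technique, and freeze glycerol stocks.

Following the strain's induction protocol, test 25 mL cultures at 28 °C with 25, 100 and 250 µM fungicide, sampling over 72 hours alongside an empty-vector control. Fungicides, particularly azoles, can inhibit the yeast or P450, so dose dense cultures in portions if necessary. If hydroxylation is on an aryl methyl, long incubations may oxidise your alcohol to the acid (parent +29.974 Da), so track both from the first hour and harvest when the alcohol peaks.

Scale from the measured yield, filling baffled flasks one fifth full. At 4 mg/L and 50% recovery, 10 mg needs 5 L. Below about 1 mg/L, consider custom synthesis.

Extract broth and cells with ethyl acetate, checking recovery first, then use SPE and semi-preparative HPLC. Establish identity by accurate mass and 2D NMR, and assign purity by quantitative NMR.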